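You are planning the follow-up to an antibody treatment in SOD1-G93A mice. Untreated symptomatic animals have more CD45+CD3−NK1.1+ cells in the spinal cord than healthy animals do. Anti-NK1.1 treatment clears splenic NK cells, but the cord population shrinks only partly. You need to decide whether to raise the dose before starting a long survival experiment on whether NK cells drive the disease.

**Possible cause:** The cord population may be partly or largely myeloid. Microglia and CD45-high F4/80+ cells can display NK1.1 in symptomatic animals, and elevated microglial Klrb1c suggests that the protein is really expressed. The original increase therefore does not prove that NK cells, or any innate lymphoid cells, accumulated.

**Remedy:** Hold the dose until you have identified the cells.

1. Stain fresh healthy, untreated and treated cords, adding CX3CR1, F4/80, NKp46 and CD49b.
2. Separate CD45-intermediate CX3CR1+ microglia and CD45-high myeloid cells positive for CX3CR1 or F4/80. Assess NK1.1 against each population's background.
3. Ask whether nonmyeloid CD3−NK1.1+NKp46+CD49b+ counts rise in untreated disease.
4. Judge depletion by nonmyeloid CD3−NKp46+CD49b+ counts, because injected antibody can mask NK1.1.

**Decision:** If those cells are already gone, the residual signal does not justify more antibody. Treatment may also affect NK1.1+ myeloid and NKT cells, so a survival change alone would not implicate NK cells.

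**Verification:** Findings in this model are few and inconsistent across laboratories. Check your colony by measuring Klrb1c in sorted microglia and macrophages.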